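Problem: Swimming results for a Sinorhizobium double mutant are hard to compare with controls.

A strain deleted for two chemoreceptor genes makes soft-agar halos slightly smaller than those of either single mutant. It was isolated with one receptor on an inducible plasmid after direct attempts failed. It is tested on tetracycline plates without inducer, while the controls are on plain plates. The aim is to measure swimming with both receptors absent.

Likely cause: Tetracycline and plasmid load can alter halo size, while uninduced expression can partly rescue swimming. Giving the controls an empty vector leaves that leak untouched. The plasmid may be dispensable, because failure to isolate a mutant directly does not establish that it is inviable.

Remedy: Archive the strain. Grow independent cultures in rich broth with neither drug nor inducer, transferring at 1:1,000 for several passages. Screen colonies at each passage and retain the first that are tetracycline-sensitive. Once they are verified, measure their halos and growth rates alongside plasmid-free controls in additive-free media.

Verification: Check both deletions and plasmid loss by PCR, including a reaction internal to the supplied gene. Sequence the parental, uncured and cured genomes. Before labeling an unexpected mutation a suppressor, express the intact gene and look for reduced growth. Also test swimming with that gene alone disrupted, and list the mutation in the genotype.

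If this fails: Curing has a short track record. When only a control strain loses the plasmid, or cured cells are very sick or suppressor-dependent, withdraw inducer, quantify the remaining receptor and label the results as depletion.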